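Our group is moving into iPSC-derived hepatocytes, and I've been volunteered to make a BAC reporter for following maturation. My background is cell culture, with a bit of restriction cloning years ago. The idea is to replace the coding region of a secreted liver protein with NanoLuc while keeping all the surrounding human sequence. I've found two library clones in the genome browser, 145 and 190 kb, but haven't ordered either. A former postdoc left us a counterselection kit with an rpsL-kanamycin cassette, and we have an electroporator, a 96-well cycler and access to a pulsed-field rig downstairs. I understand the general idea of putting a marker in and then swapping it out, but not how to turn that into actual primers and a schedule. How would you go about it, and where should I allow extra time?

I'd order both clones, use whichever has better flanks on both sides of the gene (the 145 kb if comparable), and allow eight to ten weeks. Design the final sequence first. I'd put NanoLuc, a stop codon and a polyadenylation signal at the start codon, replacing only that exon's coding portion, because deleting the whole coding span loses intronic enhancers. Secreted NanoLuc lets you follow the same wells over time, while the intracellular version suits endpoint assays.

You need three primer pairs. The first has 50 bases of homology flanking the region being replaced, followed by about 20 to 24 that amplify rpsL-kanamycin. The second has identical arms but amplifies NanoLuc. For each reverse primer, use the reverse complement of the downstream arm. The third pair sits 100 to 200 bases outside the arms for screening. Avoid repeats, order the long oligos purified, and DpnI-treat and gel-purify both donors.

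Although the cassette is temporary, its orientation can affect whether the BAC is stable in E. coli. If your gene is transthyretin, point it opposite to the gene: follow the upstream arm with the reverse complement of the cassette's last 24 bases (the kanamycin end), and the reverse-complemented downstream arm with its first 24. Elsewhere the better direction is uncertain, so order an extra pair with those segments exchanged, build both, and keep whichever holds its digest after regrowth. NanoLuc always points in the gene's direction.

Spend weeks one to three obtaining the BACs and checking them by PCR and NotI pulsed-field digest. The host must be streptomycin resistant, as DH10B is. In week four, introduce the Red plasmid, replacing it if the kit is old. For pRedET, grow at 30 °C to an OD600 of 0.3, then induce with 0.3% L-arabinose for an hour at 37 °C. Wash ice-cold, electroporate 100 to 200 ng of cassette at 1.8 kV in a 1 mm cuvette, and select on 15 µg/ml kanamycin plus chloramphenicol, maintaining the Red plasmid at 30 °C with tetracycline.

In week five, restreak, check both junctions and the digest, and freeze several streptomycin-sensitive clones. Then swap in NanoLuc, selecting on chloramphenicol plus 50 µg/ml streptomycin alongside a no-DNA control. Allow three weeks here, because rpsL mutants cause background, and screen 48 to 96 colonies. Finish with a digest and whole-BAC sequencing.

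Budget another two to three months for iPSC delivery, which needs its own selectable marker. If the BAC isn't essential, a CRISPR knock-in avoids copy number and position effects.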